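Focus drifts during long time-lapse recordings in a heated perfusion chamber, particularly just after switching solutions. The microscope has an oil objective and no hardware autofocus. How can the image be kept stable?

The likeliest cause is a temperature change at each switch, since the oil couples the coverslip to the objective, which acts as a heat sink.

1. Prewarm all solutions, use an inline heater and heat the objective. Allow an hour for equilibration, and block drafts.
2. Prevent coverslip flexing by matching flow rates and reservoir heights and keeping suction steady.
3. Clamp the chamber firmly and tape the tubing to the stage, leaving some slack.

To tell these apart, image beads stuck to a coverslip while switching between identical solutions. Creep over minutes suggests temperature, whereas an immediate jump suggests pressure or tugging.

If drift persists and the focus is motorized, use software autofocus or take small z-stacks. A dry objective removes the thermal contact, if you can spare the resolution and light.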